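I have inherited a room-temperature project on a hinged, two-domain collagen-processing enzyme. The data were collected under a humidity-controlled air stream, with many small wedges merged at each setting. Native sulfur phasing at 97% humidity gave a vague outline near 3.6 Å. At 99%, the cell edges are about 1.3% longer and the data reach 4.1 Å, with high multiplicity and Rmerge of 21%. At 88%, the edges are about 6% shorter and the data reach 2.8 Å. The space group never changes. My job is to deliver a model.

I am tempted to average straight away with the 88% data, but that assumes the same density inside the mask. Drying removed about 17% of the volume and may well have closed the hinge. Refining one operator could not fix that, and my outline is too vague to define one for each domain.

So the 99% set comes first. Its Rmerge is inflated by multiplicity, and I will judge it by I/σ and Rpim instead. I will density-modify the sulfur map, mask tentative helices, check that indexing is consistent, and average with the wetter set's amplitudes and sigmas, refining from a near-identity operator.

The evidence for this order is slight, and I have not shown that the hinge moves, so I need to see new connections and helices before continuing.

Then I can cut out each domain's improved density and search with the pieces separately against the 2.8 Å data by molecular replacement. If they adjoin sensibly and the combined phases make both interpretable, I will build and confirm with Rfree.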